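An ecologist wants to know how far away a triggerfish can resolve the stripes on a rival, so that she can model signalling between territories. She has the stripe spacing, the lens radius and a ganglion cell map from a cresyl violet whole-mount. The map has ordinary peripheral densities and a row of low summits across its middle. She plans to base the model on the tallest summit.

Confirm that the slide's meridian is stained as strongly as its periphery before calculating any distance. The reason follows from how counts enter the model.

A lens of radius r millimetres has focal length f = 2.55r, so a millimetre of retina spans a = arctan(1/f) degrees. A density of D cells/mm² puts √D cells along that millimetre. At two cells per cycle, acuity is A = √D/(2a). Stripes repeating every w metres are then resolvable to roughly 57.3wA metres under ideal conditions.

However, only stained cells enter D. Adherent vitreous can block dye centrally, breaking a streak into summits while sparing the edges. If a fraction p of cells is visible, distance is multiplied by √p. Seeing half to a third of them shortens the predicted range by about 30–40 percent, so it no longer serves as an upper limit.

The map cannot reveal p or prove this cause. Keep it if the dips contain dark, well-separated cells. If they are pale, obtain D from another retina, thoroughly cleaned and evenly stained.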